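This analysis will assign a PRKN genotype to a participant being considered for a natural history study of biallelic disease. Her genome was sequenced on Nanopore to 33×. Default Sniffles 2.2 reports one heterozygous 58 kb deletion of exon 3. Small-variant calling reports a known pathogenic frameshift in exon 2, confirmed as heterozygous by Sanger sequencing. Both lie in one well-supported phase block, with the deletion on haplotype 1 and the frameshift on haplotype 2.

The genotype will be assigned from the existing calls. A lone structural call needs further work when it leaves the other allele of a recessive gene unexplained. In that situation, Sniffles may have filtered out a larger deletion or missed a large gain, and depth must be examined before anyone is described as a carrier.

In this participant, both alleles are accounted for. The frameshift has been confirmed independently, and phasing places it on the chromosome opposite the deletion. The conclusion rests on two observed variants and does not rely on the absence of a call. Relaxed coverage filters, realignment and optical mapping are therefore unnecessary for the enrolment decision.

Routine review will proceed as follows. The analyst will take the deletion breakpoints from the junction reads, describe both variants against the same reference transcript, and record the phase block that links them. The participant will be reported as compound heterozygous for an exon 3 deletion and an exon 2 frameshift, and will be listed as meeting the genetic entry criterion.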